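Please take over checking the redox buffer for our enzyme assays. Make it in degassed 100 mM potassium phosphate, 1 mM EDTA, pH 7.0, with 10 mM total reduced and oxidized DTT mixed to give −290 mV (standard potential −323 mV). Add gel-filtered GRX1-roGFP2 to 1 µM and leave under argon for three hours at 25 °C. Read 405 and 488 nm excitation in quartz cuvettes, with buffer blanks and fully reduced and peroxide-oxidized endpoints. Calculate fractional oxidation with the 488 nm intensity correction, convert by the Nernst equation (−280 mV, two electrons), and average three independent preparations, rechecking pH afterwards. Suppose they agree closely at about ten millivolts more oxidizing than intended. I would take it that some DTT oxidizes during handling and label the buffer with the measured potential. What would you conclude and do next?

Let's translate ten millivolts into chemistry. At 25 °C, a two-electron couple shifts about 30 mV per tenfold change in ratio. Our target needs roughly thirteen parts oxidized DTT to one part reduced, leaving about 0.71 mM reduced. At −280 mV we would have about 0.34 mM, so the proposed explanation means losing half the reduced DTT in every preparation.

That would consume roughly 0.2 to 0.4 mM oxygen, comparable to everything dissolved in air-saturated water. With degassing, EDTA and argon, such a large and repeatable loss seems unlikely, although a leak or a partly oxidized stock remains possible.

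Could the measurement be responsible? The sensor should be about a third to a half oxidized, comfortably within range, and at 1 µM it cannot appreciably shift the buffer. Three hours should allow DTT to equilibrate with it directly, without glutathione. That leaves the midpoint, since any error there shifts every preparation equally. We borrowed −280 mV from free roGFP2, but our sensor carries GRX1. Reasoning says only that this might matter. It has been found experimentally for the fusion, though the evidence is limited, that it titrates near −290 mV, which would explain our whole gap.

Let's recalculate with −290 mV, leave the label for now, and make one check: put 1 µM free roGFP2 and 1 µM fusion in parallel aliquots for three hours under argon. If the free sensor is about 30% oxidized while the fusion is about 50%, the buffer is on target and our midpoint was wrong. If both are near 50%, real DTT loss becomes credible.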